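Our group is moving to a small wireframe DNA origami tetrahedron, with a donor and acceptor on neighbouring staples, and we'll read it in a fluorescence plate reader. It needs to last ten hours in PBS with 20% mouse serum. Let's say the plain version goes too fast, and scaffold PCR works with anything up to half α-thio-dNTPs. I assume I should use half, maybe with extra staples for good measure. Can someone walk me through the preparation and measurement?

Start with one fifth instead. The polymerase tolerates more analogue than folding may allow. Once you reach 35%, small wireframes can form less efficiently and hold up worse in serum than at 20%. The lower survival is likely due to misfolding, though properly folded but weaker particles coming apart in low magnesium could also explain it. Doubling the staples doesn't visibly help folding at either 20% or 35%.

1. Mix nucleotides so that 20% of each of the four is the α-thio version, at 200 µM altogether in the reaction. Make 0% and 35% mixes for comparison.
2. Amplify your template asymmetrically, using forward primer at 1 µM, reverse primer at 20 nM, MgSO₄ at 2 mM and 1.25 U of AccuStart Taq HiFi per 50 µL.
3. Purify each scaffold from a gel. Anneal overnight with tenfold staples in TAE plus 12 mM MgCl₂, making donor-only versions too.
4. Check assembly on a gel, adding AFM if you have access. Don't skip this, because FRET only reports on the spots you labelled.
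5. Remove free staples and plate replicates at equal concentration in serum and in matched nuclease-free buffer. Read for ten hours, then digest with DNase and read again.
6. After subtracting blanks, calculate E = 1 − F(DA)/F(D), using the donor fluorescence of the two-dye and donor-only wells. Estimate the intact fraction as [E(t) − E(digested)]/[E(0) − E(digested)].

For a sense of scale, 20% can leave a bipyramid with around twice as many survivors as plain scaffold, while still losing nearly half. Your tetrahedron may gain more or less, and its best level could differ.

If the 20% particles fold badly or decay in buffer alone, try roughly 15% or change the magnesium and annealing. If every level fails in serum, look at coatings, crosslinks or protected staples. Otherwise, go with 20%, and accept 35% only if it passes the folding check and wins on survival.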